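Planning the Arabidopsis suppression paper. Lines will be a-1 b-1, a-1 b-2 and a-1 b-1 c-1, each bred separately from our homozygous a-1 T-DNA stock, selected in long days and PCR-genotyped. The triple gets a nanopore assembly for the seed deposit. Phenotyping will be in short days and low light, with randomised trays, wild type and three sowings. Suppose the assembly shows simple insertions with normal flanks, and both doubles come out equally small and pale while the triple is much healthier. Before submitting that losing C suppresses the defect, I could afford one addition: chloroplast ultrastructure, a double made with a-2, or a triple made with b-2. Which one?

The a-1 stock supplies the intended insertion, but it also supplies everything else in its genome. Transformation can leave extra insertions, deletions and rearrangements, and each separate breeding gives these a fresh chance to be fixed or lost. PCR follows only the named alleles, while selection in long days could let a mutation that causes pallor in short days and low light pass unnoticed. Both doubles could therefore carry such a mutation while the triple has lost it, which would look exactly like suppression. That pattern takes some bad luck, though less if the mutation is moderately linked to a-1.

The planned controls leave this risk open. Agreement between b-1 and b-2 argues against a peculiarity of either b stock, but both doubles share the a-1 parent. The assembly describes only the triple, the very line that would lack the troublesome mutation, so its clean insertions cannot clear the doubles. Randomised trays and three sowings make position and batch effects unlikely, but an inherited passenger would reproduce faithfully in all of them.

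Crossing in c-1 also brings its own background, and a triple with b-2 would show whether the rescue recurs in another pedigree. That has value, but it reuses both a-1 and c-1, so it cannot separate either from its linked neighbours. Ultrastructure would describe the pale chloroplasts in more detail whichever mutation made them pale. Only a-2, as an independently derived allele, tests whether the defect exists without any contribution from the stock common to all three lines.

Make the double with a-2, using a b parent that has never been crossed to a-1, and grow it alongside the existing lines under the same short days and low light. If it is equally small and pale, the defect very probably comes from the intended mutations, and you can submit, noting that suppression rests on one c allele. If it is healthy, hold the claim, because the defect would then depend on the a-1 allele or its background.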